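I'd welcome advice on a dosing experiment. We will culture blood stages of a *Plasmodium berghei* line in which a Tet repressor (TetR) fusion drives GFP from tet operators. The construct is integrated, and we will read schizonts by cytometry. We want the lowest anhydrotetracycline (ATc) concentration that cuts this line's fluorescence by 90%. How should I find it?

ATc removes the entire fusion from DNA, and wholesale removal can make a general effect look specific. Withdrawing calcium, for instance, can stop a transporter in charged vesicles even without its calcium sensor, probably because the membranes need divalent ions. Likewise, TetR alone can drive expression in *P. berghei*, so some or all of your signal may owe nothing to the fused domain.

That matters when you divide the credit between the protein's parts. Your target concerns this line's total output, and the required concentration is the same however that credit is divided.

Run an ordinary titration. Split a culture across an ATc dilution series and a solvent control, keeping exposure time and stage constant. Subtract wild-type autofluorescence, and choose the lowest concentration that reproducibly leaves no more than 10% of the untreated signal.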